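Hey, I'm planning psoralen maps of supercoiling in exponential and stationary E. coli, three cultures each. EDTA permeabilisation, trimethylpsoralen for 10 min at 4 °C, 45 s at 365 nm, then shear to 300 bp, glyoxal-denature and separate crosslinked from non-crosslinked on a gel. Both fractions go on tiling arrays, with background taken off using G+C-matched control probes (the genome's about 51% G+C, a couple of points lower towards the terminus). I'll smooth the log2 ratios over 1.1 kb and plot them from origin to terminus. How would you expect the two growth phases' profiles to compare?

Let's draw origin on the left, terminus on the right, and log2 crosslinked over non-crosslinked going up. Psoralen intercalates more readily into underwound DNA, so higher means more negatively supercoiled. Because both fractions come from the same sample, the extra origin copies in growing cells largely cancel.

We might worry that psoralen prefers A+T-rich DNA, especially TA steps, and could raise the terminus signal by itself. G+C-matched probes correct hybridisation background, so they won't remove that preference. But two points of G+C change the expected TA frequency by only roughly 8%, or about 0.1 log2 units. More importantly, the sequence is identical in both phases. To create a difference between them, the bias would have to change substantially with growth phase, which is unlikely at comparable, unsaturated crosslinking. Subtracting one profile from the other should remove most of it.

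We should also consider that stationary cells may admit less psoralen. That mainly shifts the whole profile, so it limits claims about absolute supercoiling while leaving us able to compare shapes.

Now for the biology. During growth, transcription is heaviest towards the origin, but gyrase is active and its sites are enriched there too, so the two can broadly balance. In stationary phase, energy supply and gyrase activity fall and the chromosome relaxes overall. The origin half, being more dependent on gyrase, plausibly loses the most, while nucleoid proteins help preserve underwinding elsewhere.

So we'd expect a fairly flat exponential profile with local, transcription-linked peaks, and a stationary profile that rises modestly towards the terminus along both arms, making that region relatively more negatively supercoiled. The direction is a mechanistic prediction, but the design can test it as it stands. We plot stationary minus exponential, add a broader window of roughly 100 kb, and read a reproducible slope as a growth-phase change in supercoiling distribution.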